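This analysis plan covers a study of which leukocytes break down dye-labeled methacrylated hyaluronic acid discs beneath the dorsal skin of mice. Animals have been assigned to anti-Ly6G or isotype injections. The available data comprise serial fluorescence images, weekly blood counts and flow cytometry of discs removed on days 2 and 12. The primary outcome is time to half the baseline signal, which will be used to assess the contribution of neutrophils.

Neutrophils that escape anti-Ly6G can still enter the discs and produce oxidant, and even a small fraction may sustain normal breakdown. We will therefore report treated-to-control ratios of disc neutrophils and classify similar half-lives as leaving their role unresolved. Attribution will await two further comparisons: gp91phox-deficient mice against controls matched for sex and background, and discs sampled before and during neutrophil recovery after irradiation and stem cell transplantation. Blocked degradation in the mutants, together with onset at neutrophil return, will count as support for a key neutrophil role without excluding macrophages.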